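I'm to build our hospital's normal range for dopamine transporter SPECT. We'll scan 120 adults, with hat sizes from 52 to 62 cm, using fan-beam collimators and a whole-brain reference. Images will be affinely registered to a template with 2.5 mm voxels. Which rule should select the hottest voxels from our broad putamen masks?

Those heads vary a lot, and a score that picks up build will misrepresent anyone of unusual build. Wheat leaves can read wetter on their undersides, probably because structure affects the optical index too.

With a constant voxel count, my falsely high readers would be the small heads. Registration overenlarges their striata, so I'd average only the core. That would widen the range and could hide disease in similar patients.

Since striatal volume follows intracranial volume^0.4, the count should follow DET^0.6, where DET is the native-to-template affine determinant. The base volume of 10,000 mm³ is 640 of our voxels, so I'll use round(640 × DET^0.6) per side. I'll check that the normal distribution narrows, then derive our limits from it.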